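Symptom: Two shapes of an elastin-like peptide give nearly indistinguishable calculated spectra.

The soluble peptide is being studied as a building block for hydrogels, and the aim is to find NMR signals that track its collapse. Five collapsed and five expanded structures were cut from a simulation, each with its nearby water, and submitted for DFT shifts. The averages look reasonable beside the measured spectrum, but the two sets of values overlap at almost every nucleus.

Most people try a larger basis set first, but that seldom improves separation. The likelier culprit is the water, whose arrangement differs in every frame and scatters the shifts. Delete it and recalculate in continuum solvent alone. Amide proton values will worsen, but a shared offset cancels between shapes.

Also run an empirical predictor such as SPARTA+, which may discriminate just as well. Test all nuclei regardless of atom type, keeping those whose means lie over 3.29 pooled standard deviations apart. This remedy has a mixed record, so verify that the spread actually shrinks.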